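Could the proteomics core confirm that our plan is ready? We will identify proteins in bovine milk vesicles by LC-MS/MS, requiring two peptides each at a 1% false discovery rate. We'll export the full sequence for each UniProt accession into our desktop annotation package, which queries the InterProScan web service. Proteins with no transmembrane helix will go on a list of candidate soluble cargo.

Thank you for the outline. Because your sequences will be exported from a reference database, every one will be an exact copy of something the annotation service may have processed before. Such requests are often filled from a cache, and a gap in the cache then runs through the whole dataset, leaving no normal result for contrast.

If helices were the gap, even vesicle membrane proteins such as CD9 would land on your cargo list. The desktop package would just pass on what it received.

Around 2013, the web service could silently withhold transmembrane predictions for sequences identical to UniProt entries, probably because licensed tools were excluded from cached matches. We don't know whether your route is affected, so we can't yet accept a blank as evidence of solubility.

Please send bovine CD9 through the package twice, as deposited and with one conservative substitution in its large extracellular loop, clear of the helices. If helices appear only in the edited copy, that confirms the omission. For the final list, send us the original FASTA file. We will run TMHMM and SignalP directly, and keep as candidates only complete sequences in which they find no anchor.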